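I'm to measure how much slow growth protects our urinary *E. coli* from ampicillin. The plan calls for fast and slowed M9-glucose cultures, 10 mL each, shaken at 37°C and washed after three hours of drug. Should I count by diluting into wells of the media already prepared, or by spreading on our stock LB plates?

One option makes detection depend on weathering a change of environment. Add a requirement like that and true positives can vanish. Infected plants can look virus-free by small RNA sequencing, possibly because the host makes too few of the fragments being read.

My hidden positives would be survivors, probably wall-damaged, that fail on rich agar. Fast cultures can be undercounted around fiftyfold and slow ones scarcely at all, so I'd credit slow growth with far too much protection.

I'll use the wells and calculate most probable numbers before and after treatment. That means at least three tenfold series in each culture's own antibiotic-free medium, read once no more wells turn turbid. I'll run plates alongside and accept them only condition by condition.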